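When does taking something away prove that a particular use of it is essential? Spores of Clostridioides difficile respond to abundant calcium as a germination cue, and a chelator halts germination. The cue is nevertheless dispensable, and the chelator probably works by removing the tiny amounts needed as a cofactor. A removal tests all of a component's uses together, whichever one the experimenter has in mind.

**Worked case**

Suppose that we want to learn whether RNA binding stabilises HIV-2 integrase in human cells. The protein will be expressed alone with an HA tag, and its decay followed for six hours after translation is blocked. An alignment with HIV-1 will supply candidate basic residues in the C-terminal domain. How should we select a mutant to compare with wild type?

The basic patch, like calcium, may have two uses. RNA binding corresponds to the cue, and binding to the host protein INI1/SMARCB1 to the cofactor role. If INI1 protects integrase, faster decay would exaggerate the protection given by RNA. Calcium's roles can be teased apart by concentration, but overlapping sites call for a discriminating mutation, which may not exist.

In HIV-1, these partners depend on the same residues. K264A/K266A and R269A/K273A diminish both interactions similarly, and folding, catalysis and LEDGF controls give no warning. For HIV-2, that is grounds for a check.

Titrate the wild-type domain against TAR RNA and INI1 residues 183–304, then compare mutants below saturation. Start near 100 mM NaCl, because with HIV-1, 500 mM weakens RNA binding while sparing INI1 binding. Select a mutant that loses only RNA binding, and confirm with full-length protein. If every candidate loses both, attributing faster decay to RNA will require independent evidence.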